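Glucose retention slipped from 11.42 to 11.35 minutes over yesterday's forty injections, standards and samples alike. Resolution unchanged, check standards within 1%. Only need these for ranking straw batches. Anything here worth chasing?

No, nothing there is worth chasing. A shift of 0.07 minutes is about 0.6%, which is ordinary over forty injections. Standards and samples moved together, resolution held and your checks are within 1%, so go ahead and rank the batches.

Just make sure the integration windows still caught the right peaks in the last few runs. If this is HPAEC, the usual cause is a little carbonate or sample material building up on the column, and your normal hydroxide wash and next fresh eluent should take care of it. I'd only investigate if peaks began to merge or the checks drifted outside your limits.

For the ranking, variation in subsampling and hydrolysis will matter much more, so treat batches as tied if they differ by less than the scatter between replicate preparations.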